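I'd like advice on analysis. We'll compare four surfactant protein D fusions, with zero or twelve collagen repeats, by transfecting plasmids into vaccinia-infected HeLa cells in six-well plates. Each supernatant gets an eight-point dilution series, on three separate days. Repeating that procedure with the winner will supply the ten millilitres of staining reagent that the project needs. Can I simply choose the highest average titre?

Signal saturation would be most people's worry, but your dilution series lets you read below the plateau.

Ranking these scaffolds by transfection does resemble a known trap, in which a winner is chosen under one mode of expression and falters under another. Collagen-containing fusions can lead as plasmids, yet yield poorly from a recombinant genome and lose to a collagen-free linker design. Whatever the unknown mechanism, that reversal requires moving the cassette into the virus.

Yours stays on the plasmid. The working reagent will come from the very procedure used for ranking, so the screen measures the output you care about directly.

Score each supernatant as the dilution factor giving a fixed, unsaturated signal. Average the log titres across the three days, and make your batch with the highest scorer, whether or not it contains collagen.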